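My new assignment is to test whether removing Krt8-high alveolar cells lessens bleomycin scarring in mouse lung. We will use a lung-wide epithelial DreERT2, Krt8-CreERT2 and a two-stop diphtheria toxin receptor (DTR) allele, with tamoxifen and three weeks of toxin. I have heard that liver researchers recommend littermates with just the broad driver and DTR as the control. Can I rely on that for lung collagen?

I should breed those littermates and give them both tamoxifen and toxin, but pilot them before leaning on them.

The advice comes from a real effect. After four weeks of CCl4, tamoxifen and toxin, livers with Alb-DreERT2 and the two-stop allele have very mild fibrosis in zones 1 and 2, with or without p16-CreERT2. A control lacking Dre misses it, so it gets charged to the ablation. That could make a helpful depletion look weaker, or a neutral one look damaging.

Matching the background ought to remove that bias, though I am trusting an argument there, and lung may have no such background at all.

So I will take a few Dre; DTR mice through the full bleomycin and tamoxifen schedule, half with toxin and half with vehicle, alongside toxin-treated Dre-negative mice. I will score Sirius red blind, separating airway, alveolar and subpleural regions. If carriers have extra scar that rivals my expected effect and worsens with toxin, I will try a smaller dose and recheck scarring and clearance.

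With space for one control in the main cohort, I am choosing Dre; DTR, dosed exactly like the ablation mice.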